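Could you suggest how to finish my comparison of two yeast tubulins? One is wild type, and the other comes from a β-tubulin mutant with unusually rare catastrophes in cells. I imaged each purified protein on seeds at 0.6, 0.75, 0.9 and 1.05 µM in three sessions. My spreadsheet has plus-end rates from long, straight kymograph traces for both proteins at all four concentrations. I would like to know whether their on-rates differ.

Traces like yours arise when tubulin is concentrated enough to extend seeds without being consumed by assembly in solution. Mutants that favor assembly can shift that window downward and become unmeasurable at wild-type loadings, which calls for dilution or, failing that, blending with wild type. Yours gave steady growth at all four shared concentrations, so compare them directly.

Fit rate against concentration as v = kC − b for each protein and session. Compare the slopes, which reflect apparent on-rates, and the rates at matched concentrations, taking uncertainty from the variation among sessions.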